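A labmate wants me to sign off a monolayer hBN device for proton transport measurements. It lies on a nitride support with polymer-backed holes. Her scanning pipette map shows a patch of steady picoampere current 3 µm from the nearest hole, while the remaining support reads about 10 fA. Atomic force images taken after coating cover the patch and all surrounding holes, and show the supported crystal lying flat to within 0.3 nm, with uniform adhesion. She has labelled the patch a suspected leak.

A quick signature would pass a device with current flowing where the substrate ought to block it. Is there an innocent explanation? Supported monolayer can show real transport when a wrinkle provides a cavity leading to a polymer-backed hole, probably with water inside. That would require a ridge, typically a few nanometres high, running from the patch to some hole nearby.

Her images show flat crystal all the way. They were taken after coating, so they would include any wrinkles the polymer caused, and they cover the neighbouring holes too. There is no channel here, and her reading of a suspected leak is the right one.

I will go on with ordinary fault finding. I will check the current between the pipette's barrels for abnormal wetting, rescan the patch with a fresh probe, and inspect the nitride for damage and the mounting for a stray electrolyte path. The blank can come from the quiet support away from the rims, with the patch excluded and the exclusion recorded. Approval can wait until we know whether the fault affects the readings over the holes.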